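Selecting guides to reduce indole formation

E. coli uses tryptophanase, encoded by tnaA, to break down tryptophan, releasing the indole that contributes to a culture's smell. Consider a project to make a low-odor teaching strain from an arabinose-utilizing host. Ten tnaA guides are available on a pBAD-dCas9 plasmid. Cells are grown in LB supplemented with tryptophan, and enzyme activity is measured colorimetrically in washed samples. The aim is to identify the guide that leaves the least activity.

Most workers would first add 0.2% arabinose to ensure plenty of dCas9. However, tnaA depends on cAMP-CRP for expression, and a metabolized sugar may lower it in every culture. Ineffective guides would then appear successful. A sugar-matched reference prevents false credit, but the remaining signal may be too small to pick a winner.

The better starting condition is medium without arabinose, since the dCas9 that escapes pBAD control can be ample. Grow a guide-free strain and several likely strong candidates with tryptophan and no added sugar. Wash and permeabilize the cells, determine initial rates per unit of cell density, and express repression as the guide-free rate over the candidate rate. Include a tnaA deletion to define background.

A high reference rate, with the best candidates near background, clears the full set for testing uninduced. Reserve arabinose for the case in which all candidates fail, increasing it from minute amounts only while reference activity holds.

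Support for this approach comes from gusA, so verify it for tnaA by also assaying the guide-free strain with arabinose.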